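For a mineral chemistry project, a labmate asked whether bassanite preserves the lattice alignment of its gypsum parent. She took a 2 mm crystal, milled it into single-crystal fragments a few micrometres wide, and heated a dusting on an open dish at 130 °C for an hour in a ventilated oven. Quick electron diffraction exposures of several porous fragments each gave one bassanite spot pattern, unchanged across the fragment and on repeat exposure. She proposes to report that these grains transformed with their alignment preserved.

Her reading is sound, and she can write it up as planned.

Trouble arises in this kind of work when gypsum is still millimetre-sized during heating. Water then seems to collect internally and recrystallize the bulk in random directions, even though the exterior looks ordered. Her crystal was already in micrometre fragments when it entered the oven, and they lay exposed to moving air. Water had a short route out, so the size of the original specimen is irrelevant.

The ordinary interpretation of the patterns applies. Each fragment began as one crystal and, despite becoming porous, still diffracts as one. Randomly oriented crystallites would instead give rings or many unrelated spots. The stable repeat exposures also give no reason to suspect beam damage.

She should present the indexed patterns with the grain size and heating conditions, and say that they support a topotactic transformation in these grains. She would need the parents' measured orientations only if she went on to claim an exact relationship between the axes.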